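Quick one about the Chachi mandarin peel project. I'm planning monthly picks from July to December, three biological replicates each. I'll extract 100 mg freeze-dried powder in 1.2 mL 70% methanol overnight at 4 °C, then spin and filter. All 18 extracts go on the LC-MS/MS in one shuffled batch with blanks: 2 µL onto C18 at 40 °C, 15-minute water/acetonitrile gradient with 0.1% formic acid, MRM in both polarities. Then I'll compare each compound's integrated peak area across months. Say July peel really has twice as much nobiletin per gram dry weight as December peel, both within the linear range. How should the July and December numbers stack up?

If the final ratio were wrong despite clean blanks and good peaks, one candidate would be instrument drift, which blanks cannot reveal. Eighteen injections with re-equilibration take roughly six to eight hours, over which response commonly moves by a few percent to perhaps 10 or 20%. Erasing a twofold difference would require response to halve, with the July samples all falling in the weak part of the run. Shuffling makes that alignment unlikely, and small retention shifts on a thermostatted column barely affect integrated areas. Drift should mainly add scatter.

One step further back is ionisation. July and December peel differ in composition, so unequal ion suppression would follow harvest month and survive shuffling. However, the sugars and acids that change most elute early, and the major flavanone glycosides also elute well before nobiletin. Nobiletin is abundant, ionises readily in positive mode and is stated to be within the linear range. A modest matrix difference is possible, but one approaching twofold is unlikely.

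The earliest candidate is extraction, since a saturated solvent would give similar extracts from different peels. At a rough few milligrams of nobiletin per gram, 100 mg in 1.2 mL gives a few tenths of a milligram per millilitre, which 70% methanol should hold even in the cold. Saturation is a more credible concern for hesperidin, which is much more abundant and poorly soluble. Equal masses of freeze-dried powder remove differences in water content, and similar fractional losses of nobiletin cancel in the ratio.

The July nobiletin peak areas should therefore average about twice the December areas, with ordinary biological and analytical scatter. Comparing the same compound across months in this way gives a sound relative measurement.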